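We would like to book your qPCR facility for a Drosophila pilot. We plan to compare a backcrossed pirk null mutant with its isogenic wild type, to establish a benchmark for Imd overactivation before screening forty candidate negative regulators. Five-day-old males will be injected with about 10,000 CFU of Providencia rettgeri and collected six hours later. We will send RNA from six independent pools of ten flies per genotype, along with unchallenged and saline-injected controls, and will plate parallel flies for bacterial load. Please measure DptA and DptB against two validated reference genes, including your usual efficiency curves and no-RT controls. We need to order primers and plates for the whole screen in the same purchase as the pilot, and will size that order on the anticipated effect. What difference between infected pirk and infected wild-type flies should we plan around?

Ten thousand CFU of Providencia rettgeri is a strong Imd stimulus. The bacteria carry the peptidoglycan that activates the pathway and multiply in the fly, so by six hours I would expect the wild type to be transcribing both Diptericins at close to its maximum rate. Pirk restrains signalling at the receptor complex, and removing that restraint adds little if the steps downstream are already working at capacity. Pirk is also induced by the pathway, so its absence should show more clearly with a weak stimulus or as the response subsides. A bigger challenge could therefore give a smaller genotype difference.

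I am not much concerned about genetic background, given the backcrossing, or about wounding, given the saline controls. Efficiency curves and two validated references should cover the measurement. A stronger early defence could lower the mutant's bacterial load and hence its stimulus, but your plating will show that. None of these controls creates room for expression to rise further, however. Induction over unchallenged flies may be hundreds of times, while the two infected groups differ very little. The mutant may even show lower fold induction if its baseline is raised, so the comparison that matters is normalised expression in infected flies.

For this protocol, my expectation is between no difference and about twofold, with 1.5-fold as a budgeting guess. I am fairly confident that the effect will be modest, but much less sure of the number. A 1.5-fold change is only about 0.6 cycles. If pools vary with a standard deviation of half a cycle, six per genotype would reliably detect only about twofold, and you would need roughly twelve for 1.5-fold, before allowing for forty comparisons. Weaker regulators than pirk would be harder still to find.

I would plan around little or no usable difference at this dose and time, and size the order so that it does not depend on one. The same four primer pairs serve the whole screen, so buy those now, with plates for about twelve pools per line. In the pilot, add one arm given a low dose of heat-killed bacteria, which cannot grow back to a saturating level, and collect it at six and 24 hours. Then run the screen under whichever condition best separates pirk from wild type.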